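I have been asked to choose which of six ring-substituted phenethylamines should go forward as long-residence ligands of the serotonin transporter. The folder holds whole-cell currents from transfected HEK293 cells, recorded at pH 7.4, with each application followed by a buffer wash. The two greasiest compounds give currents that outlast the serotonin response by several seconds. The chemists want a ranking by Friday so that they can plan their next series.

Most people would fit each washout and rank by time constant. I could end up ranking membrane permeation that way, because these amines enter cells uncharged, seep back out and reactivate the transporter.

I need fresh recordings, all at external pH 5.5, where the neutral fraction is about 80-fold smaller. First I will confirm that serotonin's Km barely shifts, then measure each compound's Km.

Even in acid, a buffer wash can mislead me. So I will apply five to ten times Km for 5 seconds at −60 mV, switch directly into 100 µM cocaine within 100 ms, and fit single exponentials. Serotonin gets identical treatment. Cocaine captures returning transporters and prevents rebinding, which could erase my two favorites' entire advantage.

Only slowness that survives the blocker supports slow release or a slow conformational step. Compounds matching serotonin stay unranked, since transporter return hides their off-rates.

Experience with this approach is mixed across labs, so I will check for residual permeation with tenfold more substrate. The chemists should wait for these recordings.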